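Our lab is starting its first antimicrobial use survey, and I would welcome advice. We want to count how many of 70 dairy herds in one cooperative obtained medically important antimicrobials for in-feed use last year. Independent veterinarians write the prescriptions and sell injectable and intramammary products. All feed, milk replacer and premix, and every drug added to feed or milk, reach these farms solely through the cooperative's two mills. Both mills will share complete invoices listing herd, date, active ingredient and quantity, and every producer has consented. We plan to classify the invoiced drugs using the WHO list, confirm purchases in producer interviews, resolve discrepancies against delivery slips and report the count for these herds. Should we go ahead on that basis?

An invoice records a sale, so the count will be sound if every relevant acquisition produces an invoice that identifies the herd and the drug.

The most obvious gap would be supply through the independent veterinarians. They write the prescriptions, but the products they sell are injectable or intramammary and fall outside the question. Medicated milk replacer and drugs stirred into calves' milk on the farm could escape a survey of finished feed. Here, however, all replacer, premix and drugs added to feed or milk come solely through the two mills, so those routes are covered. Both mills are supplying complete records and every producer has consented, which removes the concern about selective participation.

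Invoices can also conceal a drug behind a product name, but these list the active ingredient. That allows direct classification against the WHO list, which separates ionophores such as monensin from medically important drugs such as tetracyclines and neomycin. A herd buying from both mills is identified in both sets of records and simply counts once.

A purchase does not prove that animals consumed the drug, and stock bought in one year may be fed in the next. This would matter for an estimate of doses or exposure, but the stated outcome is whether a herd obtained the drug last year, which dated sales address directly. Interviews bring their own error, since a producer may forget an order or be unaware that a replacer was medicated. Disagreements go to the delivery slips, though, so faulty recall should not overturn a documented purchase. The same slips can settle a disputed delivery date or an order billed to the wrong farm.

Finally, one cooperative may not represent dairy farms elsewhere, but the result is being reported only for these 70 herds. It is a census of that group and carries no sampling error.

None of these objections survives the stated arrangements, and there is good reason to be confident in the resulting count. The survey should go ahead as planned.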